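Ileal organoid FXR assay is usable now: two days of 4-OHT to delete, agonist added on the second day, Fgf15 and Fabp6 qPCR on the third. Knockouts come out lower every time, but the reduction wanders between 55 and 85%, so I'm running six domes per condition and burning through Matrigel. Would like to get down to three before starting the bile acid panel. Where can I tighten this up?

Your best gain is probably to separate deletion from stimulation. On the second day of 4-OHT, cells still carry a variable amount of FXR protein, so the agonist induces transcripts that can survive until harvest.

Keep the two days of 4-OHT, wash it out, and wait another three days before adding agonist. Better still, passage after deletion and seed equal numbers of fragments from one well-mixed suspension. Try 1 µM GW4064 for 6 and 24 hours, since Fgf15 responds quickly and Fabp6 usually benefits from longer. Include vehicle for each genotype, and give Cre-negative controls the same 4-OHT.

One pilot comparing your current schedule with the delayed one, plus genomic qPCR for the floxed exon, should settle it. If deletion itself varies, use fresh 4-OHT at 0.5 to 1 µM on small, recently split organoids. If deletion is consistent but control induction wanders, suspect differentiation, since both targets are enterocyte genes. Standardize culture age and medium batch, and track Alpi.

Three domes should do if random sets of three from the pilot give the same answer as all six. Extra domes won't fix variation between runs anyway. Domes of 15 to 20 µL usually yield enough RNA, and banking a verified knockout line alongside its matched control would let you skip deletion for the whole bile acid panel.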